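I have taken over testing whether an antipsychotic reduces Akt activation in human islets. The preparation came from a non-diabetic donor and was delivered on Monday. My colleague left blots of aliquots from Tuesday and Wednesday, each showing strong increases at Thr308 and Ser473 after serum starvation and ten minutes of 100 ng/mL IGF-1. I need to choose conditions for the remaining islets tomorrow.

I will keep IGF-1 alone as the positive control and follow my colleague's timing. Shipped human islets can lose their response when sustained mTOR/S6K1 feedback cuts the link between receptor and Akt. That shows up as a ligand lane near baseline, and it would be my reason to try MSDC-0160 with IGF-1 for 90 minutes. This preparation has responded strongly at both sites on two days, so the link is working. A sensitizer would only add another drug to interpret.

My conditions will be vehicle, antipsychotic, IGF-1, and antipsychotic followed by IGF-1, with 150 islets each and matched solvent. After starvation and the ten-minute pulse, I will wash them cold and sonicate them in buffer containing phosphatase and protease inhibitors. I will divide each phospho-Akt signal by total Akt, scale it to vehicle, and see whether the drug shrinks the stimulated rise.

Responsiveness is inconsistent among laboratories and preparations, so I will check the ligand-only lane again when the next donor's islets come in.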